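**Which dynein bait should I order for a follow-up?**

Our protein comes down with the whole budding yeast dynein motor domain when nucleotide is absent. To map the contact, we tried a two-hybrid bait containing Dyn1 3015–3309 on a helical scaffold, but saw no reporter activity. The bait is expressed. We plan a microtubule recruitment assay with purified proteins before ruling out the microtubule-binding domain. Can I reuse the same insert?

**Accepted answer**

An interaction signal reflects the conformation of the bait, and this domain's conformation is set by how its stalk helices line up. In a seryl-tRNA synthetase (SRS) fusion, your boundaries give weak, 89:82-like behavior. Such a bait can miss a partner in two-hybrid assays, and reusing it would carry that problem into your follow-up.

Since you have not excluded stalk contacts, order an SRS fusion of 3019–3309 carrying K3077C and A3250C. Dropping those four residues gives the 85:82 register, and forming the disulfide secures strong binding. Leave DTT and other reductants out afterward.

Also order the stalkless graft, with 3097–3220 joined directly to 23 outgoing and 29 return residues of SRS's coiled coil. Verify a microtubule Kd near 1 µM. Which design binds more tightly is unsettled, so compare them in one assay if that matters.

Hold your protein constant, vary each fusion, and compare recruitment at matched amounts of bound dynein. Use bare microtubules and kinesin–SRS as controls. Finally, repeat your whole-motor experiment with ATP plus vanadate alongside the nucleotide-free condition.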